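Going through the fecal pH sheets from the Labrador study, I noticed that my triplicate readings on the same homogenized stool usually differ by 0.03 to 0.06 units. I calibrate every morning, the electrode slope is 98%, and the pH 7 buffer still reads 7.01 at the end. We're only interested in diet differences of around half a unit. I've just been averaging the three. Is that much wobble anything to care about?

No, that is normal repeatability for stool, and averaging the three is the right thing to do. Even a well-homogenized sample varies slightly from spot to spot, and your slope and end-of-day buffer reading show that the electrode is behaving well.

A spread of 0.03 to 0.06 leaves an uncertainty of only about 0.02 units in the mean, which is tiny beside the half unit you care about. Variation between dogs and between days will be much larger, so tighter readings wouldn't improve the diet comparison. Carry on as you are, entering each mean as one observation for that stool.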